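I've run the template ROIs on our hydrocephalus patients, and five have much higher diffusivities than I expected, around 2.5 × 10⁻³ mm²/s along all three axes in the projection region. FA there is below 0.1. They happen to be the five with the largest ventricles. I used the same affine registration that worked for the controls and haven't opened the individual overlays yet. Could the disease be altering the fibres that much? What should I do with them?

Those ROIs are almost certainly in the ventricles. Diffusivity of 2.5 × 10⁻³ mm²/s in every direction with FA below 0.1 indicates mostly CSF, which is about 3.0, whereas white matter averages 0.7 to 0.8. Hydrocephalus does alter fibres, but compression often raises FA here, and oedema rarely gets this close to free water. An affine transform can't accommodate such enlarged ventricles.

Open the overlays on each patient's b = 0 and colour FA images to confirm it. If an ROI really is in tissue, check FLAIR for severe periventricular oedema.

Discard the current values but keep the patients, since dropping your most severe cases would bias the study. Try nonlinear registration with ANTs SyN, ideally through a study-specific template. If that fails, or the cohort is small, place roughly 5 mm ROIs manually in native space at the level of the ventricular body, in the blue projection fibres and the green association fibres lateral to them. Use the same method for everyone, including controls, and have a second rater repeat a subset.

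Check the other patients too, because partial CSF contamination can give plausible numbers while pulling an ALPS index towards 1. Mean diffusivity above about 1.2 × 10⁻³ mm²/s is a useful flag for review. Where the tracts are too thin or distorted for a clean ROI, report the measurement as unobtainable.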